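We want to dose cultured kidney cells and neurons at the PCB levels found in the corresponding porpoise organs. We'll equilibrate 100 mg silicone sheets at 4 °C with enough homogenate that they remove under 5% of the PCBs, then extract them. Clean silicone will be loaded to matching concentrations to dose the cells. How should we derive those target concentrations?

People usually worry about draining the tissue of contaminant, but your 5% limit takes care of that.

I would look instead at treating everything recovered as if it had sat in one compartment. Whatever was held elsewhere then swells the estimate. Sports physiologists meet this when they count drink minus urine as retained water, overlooking stool losses that differ from drink to drink.

Your overlooked compartment is lipid absorbed by the sheet. Load its PCBs into clean silicone as well, and you will overdose both cultures, the kidney cells probably more.

No single discount will do, because uptake depends on the organ without following its fat content. Expect about 0.3% in brain and twice that in the leaner kidney, though the evidence is thin and individuals may reverse the order. Weigh each cleaned sheet on a microbalance. After exposure, wipe, briefly rinse, dry and reweigh it. Set the target to A/[m(1 + Kf)], where A is blank-corrected PCB, m is initial mass, K is the congener's lipid/silicone partition coefficient (about 23 if unavailable), and f is that same sheet's fractional gain.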